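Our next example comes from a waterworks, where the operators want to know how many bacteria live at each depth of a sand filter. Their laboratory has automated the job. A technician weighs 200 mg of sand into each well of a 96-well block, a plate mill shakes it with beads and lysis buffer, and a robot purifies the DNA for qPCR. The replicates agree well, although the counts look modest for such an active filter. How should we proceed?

First test whether the sand belongs in the mill at all. Add about 10^7 each of distinguishable gram-positive and gram-negative cells to replicate portions, and wait 15 minutes. Wash gently three times in phosphate buffer, settling the sand at 500×g for 10 minutes each time. Pellet the pooled washes at 10,000×g for 30 minutes. With identical buffers, extract pellet alone, sand alone and both together.

Now quantify a unique single-copy target for each spike, diluting to check inhibition, and divide total copies recovered by copies added. If the combination gives less than the pellet, leave the sand out or give it its own well.

How could more material give less DNA? Grains bring attached cells, but they may also bind released DNA or shield cells. That loss can exceed the gain at ordinary loads, and a robot will repeat it faithfully.

The mechanism is unproven and laboratories disagree, so test each material. Soil, compost and sludge can benefit from retaining solids. Compare native 16S yields and profiles too, because residents probably cling harder than spikes.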